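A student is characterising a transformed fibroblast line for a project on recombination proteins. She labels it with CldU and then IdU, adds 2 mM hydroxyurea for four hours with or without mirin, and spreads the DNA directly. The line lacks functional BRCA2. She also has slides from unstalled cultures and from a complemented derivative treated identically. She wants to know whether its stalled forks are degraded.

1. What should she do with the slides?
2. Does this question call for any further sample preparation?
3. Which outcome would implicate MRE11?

**Answer 1.** Measure IdU lengths in dual-labelled fibres on the existing slides, and compare stalled with unstalled cultures within each line. Then ask whether the deficient line loses more length than its complemented partner. Using each line's own baseline prevents a difference in fork speed from being read as degradation.

**Answer 2.** No, direct spreading is sufficient. It misleads when resection takes only one strand of a reversed fork's arm, leaving the other to stain at full length, as appears to happen under RAD52 inhibition. In that situation, permeabilised cells need S1 nuclease digestion before spreading to remove the remaining strand. Her cells, however, lack BRCA2, and degradation in that background removes both nascent strands. The label itself disappears, so she can detect the loss without S1.

**Answer 3.** Hydroxyurea should shorten the tracts in the deficient line, and the MRE11 inhibitor mirin should restore them towards their unstalled length. If complementation also prevents the shortening, she can report MRE11-dependent fork degradation caused by the absence of BRCA2.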